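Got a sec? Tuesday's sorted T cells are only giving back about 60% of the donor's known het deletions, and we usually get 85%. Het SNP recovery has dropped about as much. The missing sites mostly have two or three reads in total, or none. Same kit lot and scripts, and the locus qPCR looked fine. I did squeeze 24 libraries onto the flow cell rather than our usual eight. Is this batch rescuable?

Very likely, yes. With 24 libraries instead of eight, each got about a third of its usual reads. Deletions and SNPs falling together, barely covered missing sites and normal qPCR all point to undersequencing.

To confirm, downsample a good earlier batch to Tuesday's read count per cell and run the same scripts. If recovery lands near 60%, you have your answer. Check duplicate rates too, since low duplication means the libraries have more to give.

Then resequence the existing libraries. Two more flow cells of the same 24-library pool, merged with Tuesday's reads, will restore your usual depth. Rebalance the pool using the demultiplexed counts, and mark duplicates after merging, keeping the same library tag across runs. If you can only afford one flow cell, run the best twelve, which gets those to full depth.

If the downsampled cells do clearly better than Tuesday's, there is also some uneven amplification or poor library complexity. Remake highly duplicated libraries from leftover amplified DNA, and drop cells that show only one allele at many well-covered het SNPs, as extra reads won't help them much.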